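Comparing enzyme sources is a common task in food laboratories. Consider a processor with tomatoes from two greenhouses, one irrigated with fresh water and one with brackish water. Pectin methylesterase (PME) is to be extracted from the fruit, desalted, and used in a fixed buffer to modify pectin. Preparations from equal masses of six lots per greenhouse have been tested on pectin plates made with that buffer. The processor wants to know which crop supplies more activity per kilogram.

Halos form as extracted PME diffuses through the gel and removes methyl groups, allowing the pectin to bind more ruthenium red. Their size reflects how much enzyme was recovered and how well it works in that gel.

This causes trouble when the question is whether salt stimulates PME inside a plant. Extraction replaces the wall's ions, so extracts may look alike even though the enzyme behaved differently in the tissue. That question calls for extraction without NaCl, salt in the assay gel, and a measurement of wall methylesterification.

Here, however, the desalted extract is itself the product, and the plates contain the buffer in which it will be used. Its former activity in the fruit has no bearing on the purchase, and the usual comparison on identical plates is correct.

Read each halo against a dilution series of a reference PME, checking that boiled extract gives no halo. Scale to the total preparation volume and divide by fruit mass. Compare the greenhouse means with lots as replicates, and prefer the higher-yielding crop if the difference exceeds its uncertainty.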